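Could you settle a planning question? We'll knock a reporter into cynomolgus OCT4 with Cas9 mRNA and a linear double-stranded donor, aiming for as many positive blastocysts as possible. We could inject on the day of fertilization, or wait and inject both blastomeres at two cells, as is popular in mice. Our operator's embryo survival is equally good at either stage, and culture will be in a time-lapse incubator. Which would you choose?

Most people would worry about damage from the second puncture, but your operator's survival rates dispose of that. What concerns me is that the case for waiting was made in another animal. Cells at a given stage need not repair DNA alike across species, and two chances at editing are worth less than one if each is sufficiently poorer.

For your embryos, waiting will probably mean substantially fewer positives. The mouse advantage reverses in cynomolgus, and delaying to four cells, closer to genome activation, only deepens the loss. We don't know the mechanism, and this hasn't been established across loci, so I wouldn't promise a particular margin.

Take your first option. Inspect the zygotes from roughly six hours after sperm injection, and put in 1–3 pl when two pronuclei show. If you want more positives, work on the choice of repair pathway: CasRx mRNA at 100 ng/µl, with three or four POLQ guides at 50 ng/µl each, temporarily holds back the end joining that competes with your donor. Move to later injection only if it outperforms zygotes injected in the same experiment.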